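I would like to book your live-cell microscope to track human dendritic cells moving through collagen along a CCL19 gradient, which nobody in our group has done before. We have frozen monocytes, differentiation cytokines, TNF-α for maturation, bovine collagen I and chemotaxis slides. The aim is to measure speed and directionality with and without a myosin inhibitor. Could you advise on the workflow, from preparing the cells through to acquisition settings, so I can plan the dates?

Plan to image seven days after thawing, and book a half-day pilot followed by three donor sessions. I'd also order PGE2 to try in the pilot, because DCs matured with TNF-α alone can migrate poorly toward CCL19.

- On day 0, plate monocytes at 1 million/mL with 50 ng/mL each of GM-CSF and IL-4, feeding on day 3.
- On day 5, collect the cells, wash two or three times, and replate with GM-CSF and 20 ng/mL TNF-α. Leave out IL-4, because it reduces TNF-induced CCR7 and migration toward CCL19, and a partial medium change is unlikely to remove enough. In the pilot, also give half the cells 1 µg/mL PGE2, ideally with 10 ng/mL each of IL-1β and IL-6, and keep whichever preparation migrates better.
- On day 7, confirm CCR7 and CD83 by flow. Load 2 to 3 million cells/mL in neutralized collagen at about 1.6 mg/mL, and set for 45 minutes at 37 °C.
- Add about 500 ng/mL CCL19 to one reservoir. Run no gradient, gradient with vehicle, and gradient with inhibitor.
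- Acquire 10x phase contrast every two minutes for four hours at 37 °C with 5% CO2. Track at least 40 cells per condition for speed and forward migration index.

For myosin II, pretreat for 30 minutes with 20 to 50 µM blebbistatin and include it in the gel and reservoirs. Blue light inactivates it and makes it toxic, so filter the lamp or use para-aminoblebbistatin.

Equilibrate slides and medium in the incubator overnight to prevent bubbles.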